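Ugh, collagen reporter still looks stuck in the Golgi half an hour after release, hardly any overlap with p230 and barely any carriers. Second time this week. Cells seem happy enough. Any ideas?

My best bet is that 30 minutes is simply too early. Procollagen often leaves the ER slowly and unevenly, and little p230 overlap with few carriers fits cargo that hasn't reached the TGN yet. Next time, fix at 30, 45, 60, 90 and 120 minutes and co-stain for GM130 and p230. If the Golgi empties later, just move your imaging window.

If it stays put, or this timing used to work, I'd consider these in order:

1. The cells may be too cool. Golgi transport slows markedly below 37°C, so use prewarmed release medium and compare a dish left in the incubator with one on the stage.
2. The collagen may be poorly folded. Ascorbate oxidises quickly, so make it fresh and add about 50 µg/ml at release, alongside 40 µM biotin if this is RUSH. Poor folding mainly holds collagen in the ER, which can look deceptively Golgi-like beside the nucleus. Check a z-stack against GM130 and an ER marker such as PDI.
3. Expression may be too high. If dim cells clear their Golgi and bright ones don't, halve the DNA or shorten the expression time.
4. You may be missing the exit. Carriers are sparse and short-lived, and p230 marks only part of the TGN. Try TGN46 in human cells, and image live at about one frame per second, exposing for the faint peripheral signal.

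You can compare dim and bright cells in this week's images straight away. For the time course, measure the fraction of cellular fluorescence remaining in the Golgi, which is more reliable than counting carriers, and save the medium to blot for secreted reporter.

If nothing has moved by two hours, run a small cargo such as a GPI-anchored reporter in parallel. Normal exit of that cargo points to the collagen construct or its handling, whereas a stall in both would send me to fresh medium and an earlier passage.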